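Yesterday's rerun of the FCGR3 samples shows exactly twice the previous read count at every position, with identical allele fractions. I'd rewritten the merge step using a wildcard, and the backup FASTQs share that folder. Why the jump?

The wildcard is almost certainly picking up the backups along with the originals, so every read goes in twice. That doubles the counts exactly and leaves allele fractions untouched.

To confirm, run ls with the same pattern and see which files it lists. If there are no backups among them, check whether it matches an earlier merged file, or whether the step appends to existing output.

Move the backups out of that folder, merge from an explicit file list, and write to a fresh directory. Then rerun everything from the merge onward, since doubled depth inflates genotype confidence and lets weak calls through filters. The counts should return to their previous values. Check any other samples that went through the rewritten step, too.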